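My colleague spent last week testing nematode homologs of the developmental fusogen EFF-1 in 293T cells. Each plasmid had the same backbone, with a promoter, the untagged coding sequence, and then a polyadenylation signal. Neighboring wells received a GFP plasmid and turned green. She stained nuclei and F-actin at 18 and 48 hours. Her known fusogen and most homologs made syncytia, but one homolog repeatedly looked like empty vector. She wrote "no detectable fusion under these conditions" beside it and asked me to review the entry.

Keep the entry as written, because she has already tested the construct on which an activity call should rest.

I would ask for recloning if the negative had come from a coding sequence placed upstream of IRES-GFP. That arrangement can leave a weak but working fusogen without visible syncytia, even though the protein is untagged and the cells fluoresce. The evidence for this is qualitative and the cause is unsettled, but the check is simple: express the untagged protein from a transcript of its own. A negative from a tagged protein would deserve the same check.

Her inserts run straight into the polyadenylation signal, and her GFP was on another plasmid in other wells. There is no cassette or tag to remove. The known fusogen shows that these cells can fuse, and empty vector supplies the background.

She can go on to grade the positives by syncytium frequency and size. Her wording for the negative properly leaves room for activity in another setting. If she wants to explain that result, the usual next questions are whether the protein is made and whether it reaches the cell surface.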